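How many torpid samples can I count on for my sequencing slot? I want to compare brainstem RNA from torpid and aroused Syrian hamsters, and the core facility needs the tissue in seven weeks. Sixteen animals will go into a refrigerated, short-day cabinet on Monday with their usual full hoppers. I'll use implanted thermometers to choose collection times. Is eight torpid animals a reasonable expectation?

Expect few or none, since cold and short days alone take about three months. After three weeks at 5 °C with 8 hours of light, followed by 10, 5 and then 3 g of food daily in the same conditions, almost all start about a month after entering the cold. Food shortage is probably the trigger. If underfeeding won't confound your RNA comparison, pilot that whole schedule in 115–135 g animals beside a fed group, with warming and refeeding rules agreed beforehand. Commit to the slot once they both enter torpor and repeatedly rewarm.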